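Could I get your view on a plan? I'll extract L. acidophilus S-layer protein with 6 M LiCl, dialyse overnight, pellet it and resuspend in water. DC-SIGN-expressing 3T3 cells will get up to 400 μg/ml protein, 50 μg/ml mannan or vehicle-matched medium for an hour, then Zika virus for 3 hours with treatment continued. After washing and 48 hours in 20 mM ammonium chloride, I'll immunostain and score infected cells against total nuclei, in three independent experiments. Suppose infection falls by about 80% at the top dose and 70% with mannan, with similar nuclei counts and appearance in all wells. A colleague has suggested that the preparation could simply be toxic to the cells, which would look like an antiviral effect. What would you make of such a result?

I picture a cell spending an hour under a protein suspension, three more with virus present, and then two days in ammonium chloride after washing. If the preparation killed it or made it detach, I would see fewer nuclei or altered morphology by the end. Toxicity sufficient to remove 80% of infection would hardly leave counts and appearance unchanged, and scoring against total nuclei already allows for modest cell loss. A subtle, temporary disturbance remains possible, but nothing here points to one.

Could the cell be feeling leftover lithium? Dialysis followed by pelleting and resuspension should leave very little, and the matched vehicle covers the added water. The ammonium chloride is shared by all wells and arrives after the entry window, limiting further rounds, so the stained cells mainly report what happened during treatment.

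I would take this as real inhibition of early Zika infection, with toxicity an unlikely explanation. The 70% reduction with mannan suggests that much of the infection depends on DC-SIGN, making interference with DC-SIGN-mediated attachment or entry the likeliest reading, although it does not prove that the protein binds that receptor. I would go ahead as planned.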